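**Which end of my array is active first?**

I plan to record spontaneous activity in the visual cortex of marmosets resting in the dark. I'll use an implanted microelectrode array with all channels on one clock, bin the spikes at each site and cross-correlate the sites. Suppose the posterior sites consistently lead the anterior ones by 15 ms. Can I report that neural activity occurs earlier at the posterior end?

**Best answer**

Yes. Lags become ambiguous in resting fMRI, where the signal follows neurons through a vascular response whose timing varies by region. In healthy human visual cortex, that variation can produce much of the lag pattern, even after global signal regression. Results differ between labs, so fMRI users should check their lags against those from a synchronous stimulus.

You are recording spikes electrically. Neither vascular response timing nor blood transit stands between the firing and your timestamps. Cross-correlate as planned, and report the 15 ms lead as earlier neural activity at the posterior sites.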